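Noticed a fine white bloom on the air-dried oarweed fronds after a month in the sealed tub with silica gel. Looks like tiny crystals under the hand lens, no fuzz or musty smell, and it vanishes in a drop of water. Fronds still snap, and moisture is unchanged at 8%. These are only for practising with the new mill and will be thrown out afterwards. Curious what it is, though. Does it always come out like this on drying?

It's almost certainly mannitol, probably with a little sea salt, and nothing is wrong with the fronds. Oarweed stores mannitol as a carbon reserve, sometimes at a fifth or more of its dry weight. Water carries it to the surface during drying, and it can go on crystallising in storage. Crystals that dissolve instantly on crisp, clean-smelling fronds at 8% moisture rule out mould for practical purposes.

It's very common, and the same thing makes the white powder on kombu, but it doesn't always show. The amount depends mainly on three things.

1. Season matters most, since mannitol is highest in summer and autumn and lowest in late winter and early spring.
2. Rinsing in fresh water removes surface salt, and a longer soak leaches mannitol too, so washed fronds tend to bloom less.
3. Slow air drying gives dissolved material time to reach the surface, whereas freeze-drying leaves more of it inside the tissue.

The hand lens may be enough to tell the two apart. Dissolve a scraping in a drop of water on a slide and let it evaporate. Mannitol tends to form fine needles or feathery sprays, while sodium and potassium chlorides form little cubes.

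The fronds are fine to mill as they are. Snap them into pieces of a centimetre or two and feed them in straight from the tub, because kelp soon takes up moisture and turns leathery. Clean and dry the mill afterwards, as salty dust corrodes steel. If the bloom ever appears on samples for analysis, mill it in with the rest, since brushing it off would lower the mannitol and ash figures.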